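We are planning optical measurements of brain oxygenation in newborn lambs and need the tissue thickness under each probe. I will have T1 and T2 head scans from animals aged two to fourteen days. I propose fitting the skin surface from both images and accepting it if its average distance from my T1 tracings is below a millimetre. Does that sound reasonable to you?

That test could pass a surface that is badly wrong beneath one probe. In human newborn scans processed with Betsurf, including T2 can substantially increase local errors against T1 tracings with little effect on the average. Thresholding T1 there can give far smaller worst errors than even T1-only fitting. Neither effect is assured in lambs, so I would run a short pilot.

Choose three or four lambs covering your age range, and confirm that their images align. Fit each scalp with and without T2. Make a third surface by cutting the T1 histogram where w0 × w1 × (m0 − m1)² peaks, with w denoting each side's voxel fraction and m its mean brightness. Fill that outline in three planes, checking for signal falloff and attached bright objects.

Where the surfaces separate by more than 1 mm, trace several slices on both T1 and T2, and compare the largest errors, especially at probe sites. If each tracing favours its own contrast, sort out possible misregistration or reference bias before choosing.

Adopt T1 thresholding if the pilot supports it, and include T2 only if both sets of tracings show a benefit.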